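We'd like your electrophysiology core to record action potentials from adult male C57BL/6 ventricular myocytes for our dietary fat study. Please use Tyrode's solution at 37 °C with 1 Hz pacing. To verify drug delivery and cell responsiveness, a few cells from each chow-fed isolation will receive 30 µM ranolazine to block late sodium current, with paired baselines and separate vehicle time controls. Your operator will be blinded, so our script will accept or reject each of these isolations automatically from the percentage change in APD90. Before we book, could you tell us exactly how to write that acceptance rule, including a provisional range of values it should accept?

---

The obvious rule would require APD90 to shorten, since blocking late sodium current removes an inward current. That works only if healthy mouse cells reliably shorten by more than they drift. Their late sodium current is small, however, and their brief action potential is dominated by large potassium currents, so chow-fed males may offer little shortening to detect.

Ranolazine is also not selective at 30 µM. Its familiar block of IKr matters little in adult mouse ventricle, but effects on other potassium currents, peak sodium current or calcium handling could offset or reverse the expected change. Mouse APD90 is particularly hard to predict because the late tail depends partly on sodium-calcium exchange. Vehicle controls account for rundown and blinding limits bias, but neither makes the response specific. Would anything in the design expose a rule written with the wrong sign? Vehicle cells would stay flat, paired baselines would look stable, and the operator would not know which cells had received drug. The script would reject one good isolation after another, and the cells would take the blame. The direction therefore has to be right beforehand.

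It cannot be worked out from the competing currents, but it has been observed in a small amount of experimental work on mouse ventricular myocytes. At 1 Hz near 37 °C, 30 µM ranolazine prolongs APD90 despite blocking late sodium current and despite the negligible IKr. Inhibition of other potassium currents is only a suggested explanation. Shortening calls for a more selective blocker, such as 10 µM eleclazine, which produces it even in healthy cells.

With ranolazine, the script should require an increase. It should calculate 100 × (treated APD90 − baseline APD90)/baseline APD90 for each cell, then subtract the median vehicle change from the median drug change. Provisionally, accept +10 to +100 percentage points, and flag everything else, including no change or shortening. Those bounds are guesses, because evidence on the size is thin. Replace them with limits from a few pilot chow isolations on the same rig before the script excludes anything.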